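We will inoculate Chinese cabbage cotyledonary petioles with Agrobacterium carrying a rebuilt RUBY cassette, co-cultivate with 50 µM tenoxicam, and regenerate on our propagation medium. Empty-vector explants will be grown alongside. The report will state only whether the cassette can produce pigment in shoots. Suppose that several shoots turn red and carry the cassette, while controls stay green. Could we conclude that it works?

Natural stress pigmentation is the usual objection, and the empty-vector controls address it. This draft does begin protection only when the challenge arrives, which may be too late. Tenoxicam improves shoot recovery when given at germination, probably by lowering defences beforehand, but not during co-cultivation. Infected explants also need more NAA.

You may therefore lose shoots. That would affect a claim about yield, but yours is only that pigment can be made. Shoots that never form cannot invalidate the red ones, so the conclusion would stand.

1. Inoculate and culture both groups as drafted.
2. Compare colour at 25–30 days.
3. Genotype the red shoots and report the cassette as functional if they carry it and controls remain green.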